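The AMOEBA simulation model is meant to predict how molecules interact, for instance with water. I read that a term describing the charge around hydroxyl groups is customarily shrunk by a factor tuned on small alcohols. In glucose, this weakens hydrogen bonding at every hydroxyl, making hydration less favourable than the usual, admittedly uncertain, experimental value.

What I take from this is that a number tuned on convenient examples may describe only those examples, however similar the chemistry looks.

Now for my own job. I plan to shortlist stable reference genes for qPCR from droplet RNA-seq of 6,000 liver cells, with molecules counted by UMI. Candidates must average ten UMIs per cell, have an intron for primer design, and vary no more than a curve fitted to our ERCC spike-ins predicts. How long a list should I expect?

The spike-ins are my small alcohols, their fitted dispersion is the scaling factor, and the liver genes are glucose. That comparison can't give me the direction of error. I need a separate fact: spike-ins can be much noisier than endogenous RNA, for reasons nobody has established. I should therefore suspect a flatteringly long list, with variable genes passing as stable. At ten UMIs, a needless dispersion of 0.1 doubles the allowed variance.

Endogenous technical noise can be nearly Poisson after allowing for depth, so I'll drop the spike-ins and calculate the baseline. With gene counts k and endogenous totals N across n cells, I need M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Reports from other labs are mixed, so I'll check that V is close to M in droplets of uniform liver RNA, then favour candidates with V/M nearest one.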